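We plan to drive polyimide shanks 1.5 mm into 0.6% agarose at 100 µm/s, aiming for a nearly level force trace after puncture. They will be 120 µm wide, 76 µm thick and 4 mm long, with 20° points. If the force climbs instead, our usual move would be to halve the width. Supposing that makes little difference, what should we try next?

You would be adjusting one dimension to control a reading with several sources. Anything entering a soft solid must open a path and then slide along it. A modest change in the leading edge can turn clean splitting into crushing, while drag grows with buried length. Either makes force rise.

Your point looks sharp from above, but it meets the gel along its whole 76 µm thickness, where either kind of failure can occur. Narrowing leaves that edge untouched, so you could wrongly decide that geometry is irrelevant.

Over this depth, sharp, thin tips tend to cut straight cracks at almost constant force. Thick ones can form conical cracks and compress the gel, steepening the slope tens of times. Labs get mixed results, however, and friction can load even sharp probes, so check before redesigning. Film insertions with DiI at 2 mg/mL in ethanol, which stains cracks after a few seconds, and record withdrawal force. If you see cones, try 25 µm thickness with the same point. If withdrawal takes substantial force, compare bare and lubricated shanks, filming both.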